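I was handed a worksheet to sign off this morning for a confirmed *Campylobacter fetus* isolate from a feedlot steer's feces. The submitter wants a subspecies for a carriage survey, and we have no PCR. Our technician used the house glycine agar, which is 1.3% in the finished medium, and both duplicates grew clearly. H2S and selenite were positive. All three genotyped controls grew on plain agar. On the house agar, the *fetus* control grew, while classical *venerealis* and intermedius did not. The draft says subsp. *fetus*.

A hasty sign-off on "glycine positive" can put the name *fetus* on a *venerealis* isolate. That happens with the traditional 1% plate, since *venerealis* can cope with as much as 1.1%. If it is biovar intermedius, the H2S and selenite results look just like those of *fetus* too. With only a 1% result, I would order several concentrations around 1.1% and insist on growth above it.

So I need to know what this isolate actually grew on. Our agar contains 1.3% in the finished medium, which is already past the range where the subspecies overlap. Growth was clear on both plates, so I have nothing borderline to repeat.

The evidence behind that boundary is thin, but our controls supply the local check. All were viable, and only *fetus* grew with glycine. The two positive reactions fit as well.

I can read this plate in the ordinary way, and no breeding certificate depends on it. I will sign it off as presumptive *C. fetus* subsp. *fetus* and state the concentration used.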